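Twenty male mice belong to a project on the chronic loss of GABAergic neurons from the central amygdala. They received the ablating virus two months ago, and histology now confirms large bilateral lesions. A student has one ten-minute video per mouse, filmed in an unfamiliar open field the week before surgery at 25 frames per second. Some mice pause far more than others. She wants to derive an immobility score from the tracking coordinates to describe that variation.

Each frame supplies a position, so speed is the distance between successive positions multiplied by 25 per second. A stationary mouse still shows a little tracking jitter. Choose a speed threshold just above that jitter, and count a frame as immobile when it belongs to a run below threshold lasting at least one second.

Ten minutes contain 600 × 25 = 15,000 frames. If n are immobile, the immobile time is n/25 seconds and the score is n/15,000.

This formula counts stillness whatever its cause. In mice tested a month or more after losing central amygdala GABAergic neurons, n can include seizures and postictal suppression, and separating those requires video with EEG during the test. These videos, however, were filmed the week before surgery. The inhibitory neurons were intact, and a later lesion cannot contribute to an earlier recording.

The ordinary score therefore stands. The student should check the threshold against a few hand-scored clips, apply it to all twenty mice, and report the individual values with their median and range.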